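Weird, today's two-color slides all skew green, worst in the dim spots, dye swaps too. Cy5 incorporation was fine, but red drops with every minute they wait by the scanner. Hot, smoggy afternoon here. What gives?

That's almost certainly ozone, which destroys Cy5 on dry slides within minutes while largely sparing Cy3. It attacks the dye whichever sample carries it, so the swaps go green too.

Wash and dry one slide at a time and scan immediately, keeping any that must wait in a dark, nitrogen-purged box. For Agilent slides, use their ozone barrier covers or Stabilization and Drying Solution. Otherwise, wash and scan early in the morning, when ozone is low. The lasting fix is an ozone-scrubbed enclosure around the drying area and scanner, ideally below 5 ppb.

Lost Cy5 won't come back, and raising the PMT gain won't undo uneven fading. Loess may rescue mildly affected slides, but repeat any whose dim spots have dropped to background in red.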